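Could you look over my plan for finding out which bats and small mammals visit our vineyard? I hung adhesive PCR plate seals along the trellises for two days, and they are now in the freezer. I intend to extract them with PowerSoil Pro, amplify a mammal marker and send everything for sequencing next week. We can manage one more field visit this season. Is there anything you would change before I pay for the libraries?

Use that visit to collect again on dry sterile cotton gauze, and buy DNeasy Blood & Tissue to extract it. Change both, because cotton can lose half or more of its taxa with other kits. Paraffin gauze is also likely to give a much shorter list.

Before buying libraries for the seals, amplify a few extracts and run a gel. Expect several bands of unintended sizes. If they appear, move on, as switching kits, altering lysis and removing inhibitors are unlikely to help. What seals would yield if sequenced is unknown.

For the new collection, put more than twelve 7.5 cm squares on decontaminated steel rings for two days, then store them at −20°C. Lyse each intact square for an hour, skipping bead beating. Elute with 50 µL twice, incubating five minutes before the first spin. Add a human blocker to your mammal assay and run a general vertebrate pair too, beginning with 40 cycles and pooling triplicates.

Experience with this workflow covers little habitat, so plot accumulated wild taxa against collectors and add more while it climbs. An undetected bat may still be present.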